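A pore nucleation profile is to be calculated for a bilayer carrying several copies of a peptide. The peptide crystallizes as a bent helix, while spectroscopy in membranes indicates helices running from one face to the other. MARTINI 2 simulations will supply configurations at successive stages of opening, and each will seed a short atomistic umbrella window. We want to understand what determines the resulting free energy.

A hasty calculation that copies the crystal bend as a turn can overstate the pore cost by tens of kJ/mol while appearing converged. The reason follows from the sampling.

Along the opening coordinate ξ, the profile is G(ξ) = −RT ln P(ξ) + C, where P is the probability with the umbrella bias removed. Equilibrium requires P to include all peptide conformations with their proper weights.

However, a turn lacks helical dihedral restraints, allowing peptides to enter as U shapes. Straightening can take microseconds, whereas a window lasts about 50 ns. We therefore actually estimate P(ξ | starting conformations). U shapes stabilize pores less, so G rises. They scarcely change during sampling, so G stops drifting anyway.

It follows that preparation must supply the experimentally supported state. Assign all residues as helical, equilibrate the lined pores, and let the unrestrained atomistic peptides bend afterward. Count U-shaped and spanning copies on both sides of backmapping. Reserve hinges for peptides known to bend sharply inside pores.

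This argument does not prove that the lower value is correct. Experimental support is only qualitative and laboratories report mixed outcomes, so check your case against a separately reported hinged preparation.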